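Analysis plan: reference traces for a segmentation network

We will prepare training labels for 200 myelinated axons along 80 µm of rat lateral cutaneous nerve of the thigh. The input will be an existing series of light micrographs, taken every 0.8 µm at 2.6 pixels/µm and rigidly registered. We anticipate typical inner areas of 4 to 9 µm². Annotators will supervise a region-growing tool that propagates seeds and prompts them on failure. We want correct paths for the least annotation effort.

The anticipated inner areas lie well below 12.57 µm², the area of an axon 4 µm across. Fibres under roughly that size generate most prompts and respond worst to a thinned series. Although annotators would see fewer images, they would answer about a third more prompts at 1.6 µm spacing, and close to 50% more at 2.4 µm.

We will first measure myelin-free areas on a single section and convert them by d = 2√(area/π) to verify that small axons form the majority.

Staffing will assume one prompt per axon for about every twenty images. For 200 axons over 100 steps, this gives approximately 1,000 prompts.

An uninterrupted trace will not automatically count as correct. Before a path becomes a training label, an annotator will examine it for transfers between axons and for pale gaps between sheaths labelled as axon.

Since the micrographs exist, omitting some offers no saving in acquisition. Provided the size check agrees, we will trace the entire series at 0.8 µm.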